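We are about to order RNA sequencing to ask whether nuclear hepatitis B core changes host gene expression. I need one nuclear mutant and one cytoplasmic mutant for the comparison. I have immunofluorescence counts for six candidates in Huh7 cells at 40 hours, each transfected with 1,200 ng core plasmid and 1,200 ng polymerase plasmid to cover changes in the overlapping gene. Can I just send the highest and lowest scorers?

Recheck the candidates first, especially the lowest scorer. Polymerase tends to hold core in the cytoplasm, so at 1:1 your supposed cytoplasmic control could be a masked nuclear mutant. The sequencing comparison would then rest on a wrong label.

Bring polymerase below one-fifth of the core plasmid mass, for example 300 ng with 2,100 ng core. Also test each candidate with empty vector replacing polymerase. The size of the bias is unknown, so try 75 and 150 ng on your most nuclear candidate, keeping core and total DNA fixed, and go lower if that preserves more nuclear signal.

Include wild type at matching dose and time with the same antibody, after checking its baseline over a few doses and times. It too can be nuclear when expression is early or low. Count about 500 positive cells per coded sample in three experiments.

Choose a pair that expresses comparably on a Western blot and differs in the same direction with and without polymerase. Check it by fractionation, and stain companion wells under the exact sequencing conditions.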